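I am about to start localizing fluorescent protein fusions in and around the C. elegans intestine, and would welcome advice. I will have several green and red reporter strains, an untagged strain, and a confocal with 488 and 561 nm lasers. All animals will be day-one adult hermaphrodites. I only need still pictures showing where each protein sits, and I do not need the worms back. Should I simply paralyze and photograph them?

Test a short heat fixation first. Live intestines contain granules that fluoresce in both your channels, obscuring real structures and adding false ones. In day-one adult C. elegans hermaphrodites, brief treatment with 95°C water removes most of this visible background.

It is easy to assume that such heat ruins every fluorescent protein, but in these animals SID-2, MEL-28 and LGG-1 fusions keep both brightness and position. Several cytoplasmic, peripheral membrane, nuclear interior and mitochondrial reporters dim or lose their pattern. Check each of yours, including any membrane proteins.

1. Divide a plate of each reporter strain and a plate of untagged worms into live and fixed groups, with about five worms in each.
2. Fix with 95°C water in a 1.7 ml tube. The ideal volume and time are still unsettled, so start with about 1 ml of preheated water, compare exposures from a few seconds to a minute, and cool promptly. Omit the paralytic levamisole, which can distort nuclei during fixation.
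3. Immobilize the live groups in 3 mM levamisole.
4. Mount every group on grooved 10% agar pads and seal the coverslips with beeswax.
5. Image on the same day, holding acquisition and display settings identical. Rescaling pictures separately would conceal both fading and background loss.
6. Assess background in the untagged worms. Assess each reporter away from gut granules, looking at pattern as well as brightness, because a signal can stay bright while becoming disorganized.

Keep live worms for any question about the shape of the gut lumen, which heat turns from a ribbon into a tube, or the excretory canal, which appears to collapse.

Then decide strain by strain. Where background persists, try adjusting the heating and repeat the comparison. Where the reporter disperses, becomes disorganized or fades too much, image live and try optical separation. Where it merely dims and contrast improves, use fixed worms for location but not amount. Where background falls and the reporter stays bright on its usual structure, adopt heat fixation.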